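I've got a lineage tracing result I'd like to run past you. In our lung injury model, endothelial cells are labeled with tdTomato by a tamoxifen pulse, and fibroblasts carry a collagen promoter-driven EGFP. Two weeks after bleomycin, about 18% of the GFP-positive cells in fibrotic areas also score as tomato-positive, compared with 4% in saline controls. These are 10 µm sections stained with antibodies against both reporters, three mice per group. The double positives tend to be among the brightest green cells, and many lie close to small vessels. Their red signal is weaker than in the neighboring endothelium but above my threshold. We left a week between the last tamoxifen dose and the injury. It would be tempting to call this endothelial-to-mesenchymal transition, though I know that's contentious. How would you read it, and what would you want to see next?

I'd read this as probable false double labeling until shown otherwise. Weak red in the brightest green cells suggests that the red signal depends on GFP, through antibody cross-reactivity or bleed-through. Bleomycin boosts collagen promoter activity, so that alone could take you from 4% to 18%. A recombined cell should also make plenty of tdTomato regardless of its new identity, assuming the usual Rosa26 reporter.

The first thing I'd want is bleomycin-injured lung from an EGFP-only mouse, stained and imaged identically. Saline tissue won't do, because its GFP may be too dim. If red appears, omit the anti-RFP primary. Loss of signal implicates that antibody, while persistence points to the secondary or the optics. Replace the offending reagent or scan sequentially with narrower windows. Today, you can plot red against green intensity per cell, where a steady slope would support an artifact, and check native tdTomato in spare frozen sections.

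The other strong candidate is overlap. A 10 µm section easily superimposes thin endothelium on perivascular fibroblasts, especially in crowded scar. Take confocal stacks with a high-NA objective at 0.3 to 0.5 µm steps, and require both reporters in and around the same nucleus. Add ERG to identify endothelial nuclei. Flow cytometry using native fluorescence is a good independent check, although doublets and attached endothelial fragments mean you should image the sorted double positives.

If the signal survives, test the labeling. Tamoxifen can linger beyond a week, so cells that activate the driver after injury could be labeled. I'd use a three to four week washout, with injured no-tamoxifen controls and a pre-injury baseline to check whether the driver already marks some fibroblasts.

To call it a transition, I'd want single cells with convincing native tomato, PDGFRα or other fibroblast markers, and reduced CD31 and VE-cadherin. I'd also want five or six mice per group, scored blind and analyzed per animal.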